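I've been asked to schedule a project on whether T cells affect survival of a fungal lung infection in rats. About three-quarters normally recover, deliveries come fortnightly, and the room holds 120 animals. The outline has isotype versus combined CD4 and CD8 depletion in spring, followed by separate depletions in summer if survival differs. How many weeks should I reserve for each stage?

The calendar makes the small removals conditional on the big one, as though harm could only grow with the amount removed. Yet a remnant can be worse than an absence. A protein missing part of a region can be dead while one missing the entire region works a little, possibly because the leftover piece obstructs the rest.

My leftover piece would be the undepleted subset. In one viral model in immunodeficient mice, losing both subsets can be less lethal than losing either. Other mouse models don't agree, and for rats with a fungus this is only a suspicion. If it holds, though, a blank spring result would cancel the very experiment that could reveal it.

I'll check by booking one concurrent run of isotype, anti-CD4, anti-CD8 and both, sized for the single depletions. If that exceeds the room, every batch will contain all four. I'll reserve three weeks after infection, longer if these rats recover slowly, with continued depletion and daily weighing. The final days go to measuring lung fungal burden, before anyone writes off T cells.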